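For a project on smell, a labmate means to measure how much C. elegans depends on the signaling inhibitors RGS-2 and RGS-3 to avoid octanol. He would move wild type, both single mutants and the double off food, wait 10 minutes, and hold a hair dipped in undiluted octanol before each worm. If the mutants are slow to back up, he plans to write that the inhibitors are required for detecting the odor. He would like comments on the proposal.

Each avoidance score comes from a worm at a particular moment after leaving food. Worms lacking RGS-3 do respond poorly to undiluted octanol early on, but that alone cannot show a lasting inability to smell it.

With quinine, the early defect passes. Both single mutants avoid a strong dose normally by 30 minutes and are then hypersensitive to a dilute one, while the double needs about 45 to 60. How much of that sequence carries over to octanol remains open. If it all does, he would be calling worms insensitive shortly before they become unusually sensitive.

I recommend starting with wild type and rgs-3 alone. He should present undiluted and dilute octanol at 10, 30 and 60 minutes off food, using fresh worms and a solvent control. If the difference between strains opens, vanishes or flips by more than sampling noise, he should test all four strains at both strengths after 10, 30, 45 and 60 minutes. If it is constant at both strengths, he should keep his 10-minute assay for rgs-3 and state the wait and concentration.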